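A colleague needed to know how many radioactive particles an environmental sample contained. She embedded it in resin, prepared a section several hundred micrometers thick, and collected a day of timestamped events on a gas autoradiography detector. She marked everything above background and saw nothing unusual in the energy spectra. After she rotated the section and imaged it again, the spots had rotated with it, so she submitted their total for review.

These images form when ionization in a gas is amplified under high voltage and recorded as pulses. Radioactive decay causes such pulses, but so can dust and surface air pockets, probably by accumulating charge and releasing it. Pockets give weak spots in sections as thick as hers and almost none below 100 µm. Her checks do not exclude them, because spectra discriminate poorly and a cavity rotates along with the resin. Her total may therefore be too high.

The best evidence is already in her first acquisition. For every spot, however bright, she should split the full run into about 25 equal periods and graph the share of counts in each. A long-lived source holds constant. A pocket typically builds over some 4–10 hours before settling, which makes the opening hours essential. Dust and electronic artifacts generally dwindle, and both they and pockets may jump about. If short-lived nuclides are plausible, she should compare any decline with the exponential expected from the half-life.

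To distinguish change from chance, she can compute χ² = Σ(n − m)²/m from the raw counts n and their mean m, pooling periods until m is above five. With k periods, the reference chi-square distribution has k − 1 degrees of freedom. Spots with very few events remain undecided even if they look flat.

She should then register the image to an electron micrograph. A growing signal that sits on a bubble or pit strongly indicates an artifact. Constant spots should go to elemental mapping, although a real source can be too small to show there. Stubborn cases call for thinning below 100 µm, blowing the surface clean, and remeasuring, at the cost of some genuine grains.

The revised report should give the thickness and list steady, probably false, and undecided spots separately. An intensity threshold cannot do this sorting. Even the steady total omits buried particles, as uranium alphas emerge only from roughly the outer 20 µm.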